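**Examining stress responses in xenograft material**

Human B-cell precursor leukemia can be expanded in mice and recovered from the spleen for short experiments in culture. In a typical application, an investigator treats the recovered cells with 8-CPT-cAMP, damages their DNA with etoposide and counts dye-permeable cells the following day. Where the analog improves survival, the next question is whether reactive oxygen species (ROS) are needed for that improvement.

Choose ascorbate for this test, and establish its safety in the presence of the agonist. The customary scavenger, N-acetylcysteine (NAC), combines with 8-CPT-cAMP to cause extensive apoptosis in this type of leukemia, although each is tolerated separately. The added deaths make protection seem to vanish. Showing that NAC lowered ROS offers no reassurance, because ascorbate also scavenges without producing this killing.

Begin without etoposide. Incubate cells with vehicle, 100 μM ascorbate, 100 μM 8-CPT-cAMP or both, giving ascorbate a one-hour lead, and measure viability after 24 hours. Compatibility should be checked in each new material. Reject any scavenger whose combination is clearly more toxic than its components, since no background correction restores the meaning of such an experiment.

Once the pairing passes, repeat the four treatments with and without etoposide, and confirm that ascorbate suppresses ROS under these conditions. Express drug-specific killing as 1 − (viability with etoposide / matched viability without it). Dependence on ROS is supported if ascorbate weakens the agonist's ability to reduce this value, ideally with confirmation from another compatible scavenger.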